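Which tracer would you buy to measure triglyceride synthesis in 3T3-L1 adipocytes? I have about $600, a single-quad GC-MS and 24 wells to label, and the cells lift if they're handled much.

I'd buy 1 g of [U-13C6]glucose, usually a few hundred dollars. Adipocytes build their triglyceride backbone mainly from glucose, whereas labelled glycerol works poorly because they have little glycerol kinase. At 25 mM and 1 mL per well, you need only about 110 mg.

Make up glucose-free DMEM with equal parts labelled and unlabelled glucose, plus your usual serum and insulin. Change the medium once, gently down the wall, and label for 24 hours, keeping three wells unlabelled. If even that lifts them, replace half the medium with fully labelled medium and measure the resulting glucose enrichment.

Extract in the plate with 3:2 hexane:isopropanol and move promptly to glass. Add triheptadecanoin as an internal standard, isolate triglycerides by TLC and transesterify. Run the glycerol as its TMS derivative, monitoring m/z 218 to 221, and the fatty acid methyl esters for pool size and lipogenesis. Correct for natural abundance, medium enrichment and the standard's glycerol. Report labelled triglyceride per well, since large existing stores dilute the percentage.

Heavy water at about 5% is better for labelling over several days, or if your treatment changes glucose use. Choose albumin-bound 13C-palmitate if you mainly care about esterification of supplied fatty acids.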